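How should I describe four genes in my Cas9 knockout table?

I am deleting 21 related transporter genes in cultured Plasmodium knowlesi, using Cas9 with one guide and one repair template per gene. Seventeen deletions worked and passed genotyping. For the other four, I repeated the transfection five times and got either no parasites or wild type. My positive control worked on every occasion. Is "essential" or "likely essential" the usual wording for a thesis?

You used one guide and one template per gene, so all five attempts shared any flaw in them. A guide that cuts poorly or a locus that repairs badly will let you down every time. Your positive control shows that transfection worked, but it cannot vouch for those four designs. The wording you want is "Undetermined (no edited parasites recovered)".

To see how little a failure may mean, estimate f, the fraction of known dispensable genes that your pipeline fails to delete. Use your lab's own records, since rates from other techniques need not transfer, and remember that a few targets give only a rough figure. Compare 21 × f with your four failures. An f near 0.2 would explain them all.

Next, let p be the fraction of the family that is essential. Assuming essential genes always fail, the chance that a failed gene is essential is p / [p + (1 − p)f]. For illustration, f = 0.2 and p = 0.05 give about one in five. Transporters that cover for each other could easily have a low p.

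To resolve the four:

1. Look for genotyped knockouts in the literature. List genome-wide predictions in their own column, and treat knockdown defects as leads to follow up.
2. Make conditional alleles of the rest, for example with DiCre. Check excision by PCR, check protein loss if you can detect the protein, and track induced and mock-treated cultures for about four cycles.
3. Use "Essential" only where confirmed inactivation ends proliferation, preferably backed by separate clones or a second technique.
4. Use "Dispensable in vitro" wherever a verified mutant keeps growing, giving the type of evidence and, separately, its growth rate.
5. Leave anything you cannot test out of your essential total.

State that the calls cover single-gene loss during asexual growth in your culture conditions.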